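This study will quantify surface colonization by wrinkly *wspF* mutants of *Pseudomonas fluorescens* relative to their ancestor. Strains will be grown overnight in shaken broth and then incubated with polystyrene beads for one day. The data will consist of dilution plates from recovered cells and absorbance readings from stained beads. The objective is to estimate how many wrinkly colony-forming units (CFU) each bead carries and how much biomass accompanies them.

**Primary outcome.** Wrinkly CFU will be calculated only from colonies scored as wrinkly. Two days of growth can produce a sizable smooth subpopulation, probably through suppressor mutations that reduce matrix costs, and attachment does not purify the culture. We will plan for very roughly a third of colonies to be smooth, at which level an undivided count would be 1.5 times the correct value.

**Inocula.** Each strain will have at least three cultures founded from separate colonies, verified as wrinkly for the mutants, without intervening liquid passages. Aggregates will be dispersed by sonication, initially for 10 seconds at 30% amplitude, with settings adjusted after clump and viability checks. Every inoculum will be plated and scored by morphotype.

**Harvests.** Cultures diluted 1:100 will be shaken with two beads for 24 hours at 28°C. One bead will be vortexed for dilution plating, with ancestral colonies of equal age serving as the scoring standard. The other will be stained in 0.1% crystal violet for 15 minutes, washed three times, and eluted in 95% ethanol for reading at 590 nm.

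**Calculations.** For each morphotype, CFU per bead will equal colonies × dilution factor × recovery volume / plated volume. Every replicate will be reported with its total CFU, wrinkly CFU, and smooth fraction, defined as smooth colonies divided by all colonies. Paired inoculum and harvest fractions will indicate when smooth cells accumulated. Absorbance will be analyzed separately, since it need not follow CFU.

**Checks.** Harvests will be inspected for wrinkly clumps, which exaggerate the smooth fraction. Smooth colonies alone will not justify excluding a replicate. Representatives will be restreaked and, where origin matters, sequenced. Suppressors keep the founding mutation, while revertants and ancestral contaminants lack it.

**Limitations.** The planning figure has little support beyond one allele, so only measured fractions will enter the analysis. Neither outcome will be interpreted as pure-culture performance.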